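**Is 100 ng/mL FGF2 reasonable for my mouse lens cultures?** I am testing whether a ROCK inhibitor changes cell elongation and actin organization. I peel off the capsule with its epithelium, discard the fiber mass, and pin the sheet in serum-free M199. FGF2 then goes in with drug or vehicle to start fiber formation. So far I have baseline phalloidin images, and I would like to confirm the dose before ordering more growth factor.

**Best answer:** Elongated cells appear in this preparation because strong FGF signaling drives epithelial cells to differentiate into fibers. Roughly 100 ng/mL is the customary dose for that job, so go ahead.

That amount becomes a problem when someone cultures an intact mouse lens for a day and wants its existing equatorial fibers to stay normal. About 1 ng/mL is sufficient there. Even 5–25 ng/mL further suppresses basal protrusions and squeezes the tips together, which can conceal what a drug does.

You, however, discard the fiber mass. You have an epithelial explant that must make new fibers, and a maintenance dose would leave you with little elongation to inhibit.

Give the drug and vehicle groups the same 100 ng/mL FGF2 and the same amount of solvent. Include explants without FGF2 as an undifferentiated reference, and check that your inhibitor concentration leaves the sheets healthy. Culture for your usual differentiation period, then fix and stain all groups together. Once you have confirmed that FGF2 elongated the vehicle cells, compare the treated explants with them.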